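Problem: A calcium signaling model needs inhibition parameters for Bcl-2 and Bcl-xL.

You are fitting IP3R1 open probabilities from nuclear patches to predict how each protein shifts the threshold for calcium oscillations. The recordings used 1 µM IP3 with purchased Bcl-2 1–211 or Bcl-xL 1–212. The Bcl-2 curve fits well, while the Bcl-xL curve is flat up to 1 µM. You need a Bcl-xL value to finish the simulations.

The usual fix is to set Bcl-xL inhibition to zero, but that may build a reagent artifact into every prediction. Both products lack their membrane anchors. Purified Bcl-2 copes with this loss, whereas Bcl-xL can stop inhibiting despite remaining folded and stable.

Leave the parameter unassigned and replace the data. Obtain Bcl-xL 1–233 and check its intact mass, since tails can be lost during production whatever the label says. Qualify the lot at 8–500 nM on dye-loaded liposomes with 100 nM Bax and 20 nM cBid. Release should drop to half of the uninhibited value in the tens of nanomolar.

Repeat the patches with vehicle and 0.1, 0.3 and 1 µM protein, keeping both purchased proteins as comparisons. At each dose, calculate inhibition as 1 − (open probability with protein ÷ open probability with vehicle). Add lower doses before fitting if 0.1 µM already inhibits strongly.

Treat the simulations as provisional. The anchor requirement rests on little channel data and has not been established in cells.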